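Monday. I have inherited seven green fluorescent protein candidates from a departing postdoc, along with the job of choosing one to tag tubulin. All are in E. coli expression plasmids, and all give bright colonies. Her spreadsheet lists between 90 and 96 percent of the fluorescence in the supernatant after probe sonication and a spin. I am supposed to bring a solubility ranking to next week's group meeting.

The routine move would be to sonicate, spin and trust the supernatant again, but that could flatter a bad candidate. These proteins can fluoresce while aggregated, and the probe may break clumps into pieces that no longer sediment. Her similar numbers could conceal very different proteins. I will relabel them "extractable by sonication, solubility undetermined."

What I need most is lysis that leaves aggregates in the pellet, so I will use mild detergent and keep the probe out of it.

First I will regrow all seven in replicate, alongside mEGFP, empty vector and a known aggregator if we have one. Temperature, maturation time and freezing history must match. I will weigh the pellets, add 4 mL of B-PER per wet gram, vortex gently without foaming and rock for 15 minutes at room temperature. If any lysate is too viscous, they all get nuclease.

After setting aside some whole lysate, I will spin at over 20,000 × g for 10 minutes, take off the supernatant and bring the pellet to the same volume in B-PER. I will dilute into the linear range, subtract background and calculate S/(S + P) from the supernatant and pellet fluorescence. The two should add up to about the whole lysate. Differences within culture-to-culture scatter are ties.

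What else could mislead me? Unlysed cells would resemble aggregates, so poor mEGFP extraction means a freeze-thaw for everything. Misfolded protein may be dark, so I also need SDS-PAGE of both fractions.

I know of no published comparison behind this, other labs' results are mixed, and I cannot predict the size of the bias. I will split three candidates and mEGFP between both treatments. If mEGFP comes out fully either way, any candidate needing the probe is suspect.

Even the winner might not be monomeric. It still faces size exclusion, preferably with light scattering, then the organized smooth endoplasmic reticulum assay and a trial tubulin fusion in mammalian cells.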